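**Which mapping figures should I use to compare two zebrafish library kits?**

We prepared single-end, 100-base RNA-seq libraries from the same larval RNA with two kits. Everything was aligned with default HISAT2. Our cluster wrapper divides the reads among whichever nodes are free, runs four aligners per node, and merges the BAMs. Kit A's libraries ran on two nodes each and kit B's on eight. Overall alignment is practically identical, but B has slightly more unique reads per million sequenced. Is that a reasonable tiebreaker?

It isn't yet, because your wrapper could produce that difference. HISAT2 remembers splice sites from earlier reads, separately in each process. You might expect fewer known junctions to create more ambiguity, but junctions seem mainly to supply extra places where a read fits. Smaller chunks miss some of those places, so ambiguous reads get labeled unique. They are aligned in either case, which is why the overall rate tells you so little.

Here is how to check.

1. Count processes rather than nodes. Kit A had 8 per library, and kit B had 32.
2. Take one representative library and align it whole, in 8 chunks and in 32 chunks, changing nothing else.
3. Work out 100 × (merged − unsplit) / unsplit for unique reads and for secondary alignments. The gap between the two chunked runs shows how much of B's lead the wrapper could explain.
4. Join the unique reads across runs by name, adding mate if you ever use paired data. Count chromosome or position changes, and compare mismatch rates.
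5. Look into any reversed or unexpectedly large shifts. For single-end reads, a rough guide is up to 1% more unique reads and a few percent fewer secondary alignments than unsplit. Paired-end shifts tend to be at least twice as large. Four times as many processes should give less than twice the shift.
6. Realign both kits with identical chunking, preferably using a few multithreaded processes, and compare them again.

Those sizes come from limited human evidence, and the explanation has not been tested directly. Your genome, depth, read length and annotation could change them, so trust your own check. Running everything with `--no-temp-splicesite` and one shared junction list ought to remove the cause, but you would need to verify that too.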